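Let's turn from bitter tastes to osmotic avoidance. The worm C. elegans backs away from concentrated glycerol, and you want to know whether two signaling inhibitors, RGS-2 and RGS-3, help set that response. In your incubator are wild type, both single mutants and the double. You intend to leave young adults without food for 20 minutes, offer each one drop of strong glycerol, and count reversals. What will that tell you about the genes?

The standard design gives everyone one wait, which cannot show whether a difference lasts. With quinine, these single mutants avoid a strong dose poorly at 10 minutes off food, yet by 30 they avoid it normally and overreact to a dilute one. The double takes roughly 45 to 60 minutes to get there. Should glycerol behave likewise, your conclusion would depend on when you picked up the pipette.

So start small. Take wild type and your most suspect mutant, say rgs-3, whose early defect extends to undiluted octanol. Test strong and dilute glycerol at 10, 20 and 60 minutes, with fresh animals and buffer controls.

Now follow the gap between strains. If it appears, closes or reverses beyond sampling noise, test all four strains with both doses at 10, 30, 45 and 60 minutes. If it stays steady at both doses, keep 20 minutes for that mutant and report the wait and dose.

A student asks, "Is that guaranteed to sort out glycerol?"

No, the full pattern isn't established for glycerol. That is why we run the two-strain check first and let it decide the larger investment.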